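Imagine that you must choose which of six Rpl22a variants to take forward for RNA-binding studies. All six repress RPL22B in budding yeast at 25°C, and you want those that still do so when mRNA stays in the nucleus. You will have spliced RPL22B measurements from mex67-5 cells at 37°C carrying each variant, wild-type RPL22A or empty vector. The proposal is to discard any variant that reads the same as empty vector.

**1. Why might this rule discard good variants?**

The export block itself depletes spliced RPL22B, so even an active repressor can resemble empty vector. Results are mixed across labs, so first measure your empty-vector cells before and after warming. If a severalfold reduction would remain measurable, rank the variants in this strain.

**2. What should you do if the control is barely detectable?**

Use mex67-5 rrp6Δ, since losing the nuclease Rrp6 makes repression visible again. Include both single mutants, and require that the deletion increases the signal and wild-type RPL22A decreases it. Otherwise, try a briefer shift or another assay. Pilot 15, 30, 60 and 120 minutes to find a harvest with abundant spliced control RNA, allowing for old cytoplasmic mRNA, whose remaining fraction is roughly 2^(−time/half-life).

**3. Which variants go forward?**

Score each as 1 − S(variant)/S(empty vector), where S is normalised spliced RNA at matching strain, temperature and time. Confirm nuclear retention by in situ hybridisation, then advance the variants that best preserve their pre-shift repression.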